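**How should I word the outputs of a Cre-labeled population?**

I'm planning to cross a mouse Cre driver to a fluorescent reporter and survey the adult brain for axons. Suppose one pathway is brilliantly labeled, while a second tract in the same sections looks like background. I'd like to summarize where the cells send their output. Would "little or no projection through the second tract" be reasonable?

Such images arise when Cre switches on a fluorescent protein that spreads into axons, so they record where label is detectable. A reporter can display one pathway abundantly and show nothing in another that viral tracing reveals. Your bright pathway therefore doesn't establish sensitivity in the dark one. How many lines behave this way is unknown, so test yours.

Inject a Cre-dependent GFP virus on one side of the brain in reporter mice, and treat a Cre-negative littermate identically. A starting volume is 200 nL. Cover several source areas, include large, strongly expressing injections, and record their spread. Three to four weeks later, image serially through both the tract and its destination, since terminal branches can be visible when their route isn't.

Believe the projection if the virally labeled somata carry the reporter and the littermate has no signal. If either condition fails, reduce the dose and repeat. If you find no axons, report "not detected" with the sites and injection sizes. Until then, write "no labeled axons were detected with this reporter."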